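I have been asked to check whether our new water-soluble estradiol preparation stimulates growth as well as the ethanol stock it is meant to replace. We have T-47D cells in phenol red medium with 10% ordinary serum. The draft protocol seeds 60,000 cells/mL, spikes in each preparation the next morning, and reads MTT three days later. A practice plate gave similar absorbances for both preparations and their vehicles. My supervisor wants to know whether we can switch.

I cannot call these equivalent when even the reference did nothing. Saturation by serum estrogen is tempting, but this medium holds only about 7 pM estradiol, and phenol red contributes little. More likely, the cells are secreting factors that drive growth and blunt the hormone response. Spiking leaves those factors in place, as would a higher dose, daily re-dosing or topping up.

So I will seed 10,000 cells/mL and let them attach overnight. Then I will remove essentially all the medium and immediately add fresh, warm medium containing either preparation at 1 nM estradiol. I will repeat that complete exchange every 24 hours. Each preparation needs a matched vehicle control on the same schedule, so I can calculate (treated − blank)/(vehicle − blank).

The evidence for this comes from one laboratory, so I will first pilot changed against unchanged wells at two densities, reading on days two and three and confirming with cell counts. Once the reference gives a sustained response in subconfluent wells, I can compare the preparations across doses.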